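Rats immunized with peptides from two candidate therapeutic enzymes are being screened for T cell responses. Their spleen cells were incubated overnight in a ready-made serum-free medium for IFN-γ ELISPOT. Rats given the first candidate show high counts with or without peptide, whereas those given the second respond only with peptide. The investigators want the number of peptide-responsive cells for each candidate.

Each secreting cell makes one spot, however many stimuli it recognizes. In a simple model, let A cells secrete regardless, M respond only to medium, P respond only to peptide, and B respond to either.

Without peptide, the count is A + M + B. With peptide, it is A + M + B + P. Subtraction yields P, although the desired quantity is P + B. Because immunization can create M and B, a protein-containing medium may distort one group alone, and its effect is indistinguishable from A.

Removing the medium's stimulus would give A and A + P + B instead. Therefore, split every rat's cells between the ready-made medium and base RPMI lacking serum or other added protein. Run no-peptide, irrelevant-peptide and matching-peptide wells in both for no more than 24 hours. If background falls away only in RPMI and the specific response remains, compare the candidates there.

Support for this approach is limited and comes from mice. Check rat cell viability and a positive control, since dying cells also give clean wells.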